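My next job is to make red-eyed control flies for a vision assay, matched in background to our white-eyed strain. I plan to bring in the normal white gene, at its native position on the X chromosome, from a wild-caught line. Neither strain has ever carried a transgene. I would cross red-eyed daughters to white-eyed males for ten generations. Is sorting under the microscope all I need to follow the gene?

I should ask what the colour is reporting. With mini-white, it reports a transgene anywhere in the genome. A darker second insertion can then displace the intended allele during selection, which is why unverified insertion stocks call for separate shade lines and a junction PCR.

These flies have no transgenes, though. The difference between red and white comes from the native gene, which is the very thing I want to transfer. There is no insertion to confuse with it. I will pick red-eyed daughters each generation and backcross as planned.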